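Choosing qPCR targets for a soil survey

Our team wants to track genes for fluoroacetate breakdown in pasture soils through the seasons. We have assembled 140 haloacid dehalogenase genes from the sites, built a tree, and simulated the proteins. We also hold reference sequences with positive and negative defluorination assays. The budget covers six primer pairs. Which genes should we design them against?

Establish which genes encode defluorinators first. Primers aimed at a clade or at proteins with tight simulated pockets may count enzymes that only dechlorinate, since neither feature tracks defluorination reliably. Specificity partly resides outside the active site, including the C-terminal tail. Align the complete proteins, one-hot encode variable sites, train a random forest on your assayed references, and check it on withheld clusters. Then score your 140. Such scores have little prospective support, so assay diverse leaders and a few lower scorers on fluoroacetate. Design gene-specific primers only for confirmed hits.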